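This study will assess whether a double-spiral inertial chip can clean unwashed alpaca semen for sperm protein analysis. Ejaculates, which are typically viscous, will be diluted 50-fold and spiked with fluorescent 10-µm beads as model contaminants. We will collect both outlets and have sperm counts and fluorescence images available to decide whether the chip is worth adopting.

A verdict after one pass could wrongly approve the chip on sperm yield, or wrongly reject it on bead carryover. In this design, highly viscous human semen at the same dilution gives normal sperm focusing while most beads initially follow the sperm.

We will therefore run beads once in our thickest diluted ejaculate and once in plain medium, with flow matched. A much greater share of beads at the sperm outlet in semen will indicate the same problem. In that event, we will try four passes, reloading the outer fraction and dropping the inner each time, with enough starting fluid to stay above dead volume. Sperm and beads remaining will be expressed as fractions of the original input after every pass. Poor early separation will not stop the run.

Can we depend on this? With viscous human semen, separation returns after a pass or two, and four leave very few beads. For alpaca semen, it is a reasonable thing to attempt, and our counts must show whether it works. Adoption for affected samples will rest on fourth-pass carryover and recovery together.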